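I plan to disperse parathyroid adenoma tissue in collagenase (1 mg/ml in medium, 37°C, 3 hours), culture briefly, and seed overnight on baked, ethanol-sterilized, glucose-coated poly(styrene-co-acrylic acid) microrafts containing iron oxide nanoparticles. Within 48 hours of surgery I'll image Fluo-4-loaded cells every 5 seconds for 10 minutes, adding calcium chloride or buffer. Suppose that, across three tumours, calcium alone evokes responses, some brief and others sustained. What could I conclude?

Fluo-4 reports cytosolic free calcium whatever its source, so the question is what else could brighten these cells. Three hours in collagenase followed by culture on iron-doped rafts might kill some. However, dead cells load and retain the dye poorly, and the particles are largely embedded in polymer. Injured cells could admit added calcium and mimic a sustained response, but they tend to start bright, rise without recovering or lose dye. Leakage would have to be widespread to explain your result, and it accounts poorly for transients that return to a stable baseline. An end-of-run viability stain would identify doubtful cells.

Adding liquid could also trigger mechanical responses or shift focus, but either would appear with buffer too. If the cells could not sense calcium, you would expect mostly flat traces or slow drift.

You could therefore conclude that adenoma cells remain calcium-responsive on these rafts within 48 hours of surgery, and that their response kinetics differ. The calcium-sensing receptor is the likeliest mediator, although confirming that needs an antagonist such as NPS 2143. The patterns alone would not establish stable cell subtypes or differences in hormone secretion.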